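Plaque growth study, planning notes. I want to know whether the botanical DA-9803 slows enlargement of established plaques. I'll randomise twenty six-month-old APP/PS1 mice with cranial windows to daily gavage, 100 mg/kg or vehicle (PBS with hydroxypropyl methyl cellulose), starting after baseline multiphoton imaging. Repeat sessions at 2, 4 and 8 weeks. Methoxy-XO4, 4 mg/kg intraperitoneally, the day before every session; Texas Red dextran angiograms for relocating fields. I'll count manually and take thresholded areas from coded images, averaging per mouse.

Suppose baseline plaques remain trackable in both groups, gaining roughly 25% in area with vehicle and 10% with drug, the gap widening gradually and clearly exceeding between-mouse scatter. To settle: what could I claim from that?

Each plaque is compared with its own pretreatment image, allocation is random, scoring is blind and the mouse is the unit of analysis. A gap well beyond between-mouse scatter can therefore be attributed to treatment.

Area is measured through a dye, so could treatment simply be weakening methoxy-XO4 binding and pulling plaque edges below threshold? The vehicle cannot explain the gap, since both groups get it and the cellulose is essentially unabsorbed. A drug constituent would have to reach the brain in amounts sufficient to compete with a fresh dose of dye. With daily dosing, that should mostly appear as an offset by week two, with faint plaques dropping out and the curves running roughly parallel afterwards. Here the plaques stay trackable, treated ones keep growing, and the groups separate gradually over eight weeks. Interference would have to build slowly throughout while sparing even faint plaques, which is a much poorer fit than slower growth.

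The difference is about 15 percentage points, or roughly 60% less area gain. I will report it with a confidence interval from the per-mouse values and show the full time course. Treated plaques still gained 10%, so the effect is slowing, without shrinkage or clearance.

I could claim that oral DA-9803 at 100 mg/kg daily slowed the enlargement of established, methoxy-XO4-positive plaques in APP/PS1 mice over eight weeks, from about 25% to about 10%.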